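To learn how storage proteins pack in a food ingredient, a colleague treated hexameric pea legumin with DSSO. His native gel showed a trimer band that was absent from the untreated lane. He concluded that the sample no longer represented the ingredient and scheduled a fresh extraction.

His conclusion is premature, because DSSO-treated complexes can separate during electrophoresis yet stay assembled in solution. Whether legumin does so needs checking. He should pass both samples, at similar concentrations in physiological buffer, through one size-exclusion column that resolves trimers, hexamers and dodecamers. If the treated protein elutes with the untreated hexamer, he can digest that peak. Otherwise, he should salvage well-separated hexamer fractions and extract again only if too little remains. Few links between trimers would not establish failure either, since their contact may offer few lysines.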